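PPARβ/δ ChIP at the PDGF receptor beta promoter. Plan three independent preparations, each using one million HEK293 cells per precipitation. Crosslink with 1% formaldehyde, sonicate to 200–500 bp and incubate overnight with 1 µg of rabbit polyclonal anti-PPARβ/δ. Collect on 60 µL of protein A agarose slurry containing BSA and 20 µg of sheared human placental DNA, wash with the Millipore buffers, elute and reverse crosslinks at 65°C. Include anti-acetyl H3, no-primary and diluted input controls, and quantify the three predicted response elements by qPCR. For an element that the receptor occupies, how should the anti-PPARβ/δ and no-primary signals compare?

Occupancy normally gives enrichment over the no-primary control, which measures nonspecific recovery. Here, however, the blocking DNA is human and contains the same promoter sequences. Its 20 µg supplies roughly six million copies of each element, whereas specific precipitation from one million cells might recover only thousands. Carryover of just 0.1% would add about 6,000 copies to each tube, rivalling or exceeding the true signal.

As written, both samples will probably amplify with similar Ct values, masking or compressing enrichment even at an occupied element. Replace the placental DNA with salmon sperm DNA, or block with BSA alone. An occupied element should then give a clearly higher signal with anti-PPARβ/δ.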